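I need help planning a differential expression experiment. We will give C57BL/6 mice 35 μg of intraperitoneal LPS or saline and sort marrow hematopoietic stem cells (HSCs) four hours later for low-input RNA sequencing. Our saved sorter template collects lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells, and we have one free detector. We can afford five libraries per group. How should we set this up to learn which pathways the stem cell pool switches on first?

Each library averages the cells that the sorter admits, so your pathway list depends on collecting comparable populations. By four hours, LPS sharply lowers CD201 on HSCs, although their conventionally gated numbers stay level. Your template would make them look depleted and would sequence only those retaining the marker, mixing selection with gene regulation. No later analysis can recover the discarded responders.

Put Sca-1 on the free detector. From both groups, collect live singlets that are lineage-negative, c-Kit⁺, Sca-1⁺, CD48⁻ and CD150⁺. Record CD201 without sorting on it, and report its intensity and positive fraction against a fluorescence-minus-one control.

Evidence for this gate's stability is limited, though it matches your conditions, so check it before paying for libraries. In an aliquot with counting beads, look for a steady total with cells moving from CD201⁺ to CD201⁻. If totals change and Sca-1 or c-Kit shifts, recount without Sca-1 to investigate progenitor contamination.

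Then prepare one library per mouse, balance groups across batches, and run pathway analysis on the LPS-versus-saline contrast.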